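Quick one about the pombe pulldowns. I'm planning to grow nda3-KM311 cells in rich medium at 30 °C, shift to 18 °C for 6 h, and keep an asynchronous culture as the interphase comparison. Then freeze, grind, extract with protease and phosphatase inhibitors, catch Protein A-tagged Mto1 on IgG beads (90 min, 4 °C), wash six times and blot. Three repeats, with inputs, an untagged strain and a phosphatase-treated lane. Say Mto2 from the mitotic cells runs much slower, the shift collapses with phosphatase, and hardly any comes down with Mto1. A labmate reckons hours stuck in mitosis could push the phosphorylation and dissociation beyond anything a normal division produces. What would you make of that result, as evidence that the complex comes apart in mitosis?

Your labmate has a reasonable mechanism, since the arrest holds Cdk1 activity high for much longer than usual and slowly modified sites could fill up. But to overturn your reading, the arrest would have to create dissociation that normal mitosis essentially lacks. Mitotic phosphorylation generally turns over in minutes, so a long hold is more likely to maintain or somewhat exaggerate the mitotic state than to invent one. Cells also reach the block at different times, so many have spent well under six hours there. And the result fits normal pombe biology: cytoplasmic microtubule nucleation, which depends on Mto1 and Mto2, largely shuts down at mitotic entry.

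The arrested cells are also cold and lack normal microtubules. Either could affect the complex, but a large phosphorylation shift together with near-complete loss of binding is more naturally explained by mitosis. A wild-type culture given the same six hours at 18 °C would cheaply check the temperature contribution. Loss during the washes is a smaller concern, because the interphase complex survives identical handling, although a weakened complex could look fully dissociated on beads.

I'd take the result as good evidence that Mto2 becomes hyperphosphorylated and its association with Mto1 drops sharply in mitosis, provided the inputs contain comparable Mto2, counting the whole smear, and you recover similar amounts of Mto1. Describe it as measured in arrested cells, since the extent could be smaller in a normal division. If you want the timing and extent, a cdc25-22 block and release should show the shift and reduced binding appearing in mitosis and reversing afterwards. The phosphatase lane establishes that the shift is phosphorylation, but showing that phosphorylation causes the separation would need phosphosite mutants or restored binding after dephosphorylation.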